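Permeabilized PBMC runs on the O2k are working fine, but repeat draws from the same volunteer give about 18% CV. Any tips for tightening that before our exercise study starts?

I'd look first at cell counting and platelet contamination, since the preparation usually varies more than the O2k does. An 18% CV between days isn't unusual for PBMCs, and 10 to 15% is a reasonable goal.

To locate the noise, split one draw into two independent isolations and run each in duplicate, repeating this in three or four volunteers. Disagreement between chambers points to loading or the assay, and disagreement between isolations points to processing or counting. If both are tight, concentrate on the volunteer's condition at sampling.

- Count the final suspension in duplicate, ideally with AO/PI so red cells aren't included. Mix just before loading and keep the density fixed, ideally at 5 million cells/mL or more.
- Remove platelets, which respire without being counted, using one or two washes at 120 to 200 g for 10 minutes with the brake off. Record the remaining platelets and the monocyte fraction on a hematology analyzer.
- Draw at the same morning hour, fasted and without caffeine, after 15 minutes seated and 48 hours without hard exercise. Postpone after infections.
- Keep the anticoagulant, operator and time to chamber constant, starting isolation within an hour.
- Use one titrated digitonin lot, one MiR05 batch and single-use reagent aliquots. The titration peak can overdose PBMCs, so confirm that your dose gives high, similar ADP-stimulated and uncoupled rates with complex I and II substrates. Calibrate at air daily and check instrumental background regularly, since it matters at low fluxes.
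- Add 10 µM cytochrome c and set an exclusion threshold beforehand, such as a rise above 15%.

Report flux control ratios alongside rates per cell. You can check these in your existing data today: if the ratios are much tighter, counting or cell composition is the likely culprit.

If the CV won't budge, averaging two separate visits per time point brings 18% down to about 13%. For a training study, take the final samples 48 to 72 hours after the last session, because acute exercise changes which cells are circulating.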